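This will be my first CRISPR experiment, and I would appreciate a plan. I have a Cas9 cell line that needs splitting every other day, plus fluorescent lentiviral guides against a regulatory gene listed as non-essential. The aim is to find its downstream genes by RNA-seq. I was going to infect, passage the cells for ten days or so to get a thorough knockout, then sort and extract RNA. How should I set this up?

An edited pool develops in stages. Guides take about a day to be expressed, Cas9 disables the gene in only some cells, and leftover protein decays. Targets then respond, often around days 3–5. By day 7 that response may have disappeared, perhaps because functional cells win out or mutants adapt. Sorting and a non-essential label guarantee nothing here.

So aim for day 4 instead of day 10. For an essential gene I would say day 2.

Experience differs among laboratories, so first try days 2, 3, 4, 5 and 7 with controls for each. Follow protein loss or frameshifts, and compare the fluorescent fraction with that in cells without Cas9. Settle on the first day giving a repeatable signature before dropout.

For the main run, prepare three guides, non-targeting and safe-locus cutting controls, and eight replicates of a few hundred sorted cells. Expect muted changes, and set cutoffs of FDR under 0.1 and absolute log2 fold change over 0.2. Look for correlated effects between guides, consecutive days and an independent repeat. Should you ever get an empty late result, test earlier before believing it.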